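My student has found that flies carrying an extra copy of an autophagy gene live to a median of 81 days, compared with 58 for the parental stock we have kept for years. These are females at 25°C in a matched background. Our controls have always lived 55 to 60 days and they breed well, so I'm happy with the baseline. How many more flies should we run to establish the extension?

More flies would only sharpen a comparison that may be biased. A chronically infected stock can breed well and reliably die at 58 days, whereas healthy ones can manage around 70–90, depending on food and background. Nora virus is widespread and inconspicuous, and a control losing just under 30% of its life would yield your 40% extension. Losses that large are plausible, though not firmly established, so check directly.

Start by aging both stocks for three weeks and testing for Nora by RT-qPCR, with a positive sample and a host transcript as controls. Should either test positive, put eggs from both through three minutes of 3% bleach and two distilled water rinses of one minute apiece. Raise them on fresh medium to regain bacteria, and never add spent food or feces from untested flies. Test again two generations later. Clean stocks get reinfected, so transfer them separately and sample aged flies from every experiment.

Now run at least three independent cohorts, adding another wild type, and apply ANOVA with corrected comparisons to the medians. If the parental flies also approach 81 days, the extension is unsupported. If they still lag, confirm with an independent transgenic line.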